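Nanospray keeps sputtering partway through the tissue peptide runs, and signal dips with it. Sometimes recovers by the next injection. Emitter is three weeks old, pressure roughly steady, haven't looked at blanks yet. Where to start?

Start with a fresh emitter. After three weeks of tissue samples, a fouled tip is the best bet, and it can spoil the spray without changing the pressure much. Before swapping, watch it on the camera during a dip and note whether existing runs fail at the same retention time.

Droplets growing on the tip suggest fouling or a voltage that doesn't suit that part of the gradient. Try another 100 to 200 V, staying around 1.8 to 2.3 kV, and back off if it worsens, since discharge also causes sputtering. Check the tip position and clean the electrical contact too.

Next, run a full gradient blank followed by your usual standard. If both spray well and only tissue fails, particularly late in the gradient, suspect lipids or residual detergent. Load half as much, extend the high organic wash, and add an SCX cleanup if it persists, because C18 retains both contaminants. Repeating peaks 44 Da apart point to PEG-type material. For that, a hydrophilic interaction (HILIC) tip is another option, holding peptides in 90% acetonitrile while the polymer washes through. Check recovery on a split sample first.

If blanks also sputter at random times with the new emitter, look for bubbles or draughts. Degas the solvents, purge the pumps, remake the emitter connection and shield the source.

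Hold the remaining tissue samples until a standard runs cleanly, and flag the affected runs for reinjection, since the dips will distort quantification.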